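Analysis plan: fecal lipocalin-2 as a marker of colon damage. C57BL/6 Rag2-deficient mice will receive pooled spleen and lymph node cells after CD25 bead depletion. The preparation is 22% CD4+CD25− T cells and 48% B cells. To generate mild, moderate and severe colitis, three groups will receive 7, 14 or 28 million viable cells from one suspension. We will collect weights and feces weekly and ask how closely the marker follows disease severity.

Severity will be defined by blinded histology at day 28. Dose cannot stand in for it, because the highest dose may cause the least disease.

Each subset's dose will be calculated as viable cells multiplied by its fraction. The groups receive about 1.5, 3.1 and 6.2 million conventional CD4 cells, and the highest also receives 13 million B cells. Around 6 million conventional cells, with 10 million B cells and the CD25−Foxp3+ cells that escape depletion, can rebuild regulatory T cells and prevent colitis. We will therefore stain the inoculum for Foxp3, treating about 1% of CD4 cells as enough to support protection.

Dose will be analyzed as a categorical factor, with no assumed upward trend. Blood Foxp3+ frequency among CD4 cells on days 14 and 28 will serve as supporting evidence. Engrafted mice with normal colons and low lipocalin-2 will count as true negatives.

The threshold rests on limited evidence from spleen cells, so we will first pilot 14 and 28 million pooled cells side by side.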